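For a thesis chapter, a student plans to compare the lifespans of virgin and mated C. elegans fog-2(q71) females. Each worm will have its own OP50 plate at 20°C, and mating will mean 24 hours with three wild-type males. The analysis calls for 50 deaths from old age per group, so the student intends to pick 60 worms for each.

**How many old-age deaths should 60 worms provide?**

Expect only 24–27, or 40–45%. Over half of virgins rupture at the vulva, and internal hatching kills about half of mated females.

**What starting number would provide 50?**

Dividing 50 by 0.40–0.45 gives 112–125 per group, before allowing for failed matings.

**What should the student do first?**

Loss rates vary between labs, so the student should follow about 30 females of each kind side by side until death, then resize each group from its own rate, with a safety margin.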